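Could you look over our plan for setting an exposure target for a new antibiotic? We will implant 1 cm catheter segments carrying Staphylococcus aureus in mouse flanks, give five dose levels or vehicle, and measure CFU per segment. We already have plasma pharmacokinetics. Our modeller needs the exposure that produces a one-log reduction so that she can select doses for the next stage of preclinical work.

A curve fitted straight to counts from unopened segments could set your target too high, or suggest that no dose achieves it. Such segments have no perfusion and become obstructed by tissue and leukocytes. Bacteria within may receive little antibiotic despite high plasma levels, yet they still contribute to your counts.

I would proceed as follows.

1. Bisect the segments along their length before colonising them, keeping their dimensions uniform.
2. Insert each with the luminal surface downward against the tissue bed. Verify this before wound closure at every dose, including vehicle.
3. Pilot an established antibiotic on bisected and unopened segments, because the gain from opening is not well quantified.
4. Run your dose range once untreated burdens plateau. Using each mouse's average log10 CFU, subtract each dose group's mean from the vehicle mean and fit those reductions against exposure.

Include a pretreatment group if the target must represent killing. Tell your modeller that the estimate applies to tissue-exposed biofilm and cannot establish a dose for clearing an intact catheter.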